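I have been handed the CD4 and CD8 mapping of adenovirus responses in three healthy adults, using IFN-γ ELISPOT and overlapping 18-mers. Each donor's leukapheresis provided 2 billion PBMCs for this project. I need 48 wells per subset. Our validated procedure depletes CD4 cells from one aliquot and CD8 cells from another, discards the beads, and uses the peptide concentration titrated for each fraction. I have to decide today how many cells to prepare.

I will begin with the cell budget. At 500,000 starting PBMCs per well, 48 wells take 24 million, so the two depletions need 48 million per donor. Preparing 60 million leaves a margin.

Does it matter that I discard the captured cells? It would if a small blood draw limited my wells. Then I would do a single anti-CD8 selection, plate the CD8 cells on their beads, and use the unbound cells for CD4 responses, halving the blood required. But I have 2 billion cells per donor and need about 3% of them. Bead-bound CD8 cells give about the same counts as CD4-depleted PBMCs, so switching would mean validating a new procedure to save cells I can easily spare.

A shared peptide dose would also concern me, since CD8 cells tend to need about ten times as much 18-mer as suits CD4 cells. Our concentrations are already set separately.

I will follow the existing procedure with two aliquots of 30 million, confirm by flow cytometry that depletion exceeds 95%, include matched DMSO controls, and report spots per 500,000 starting PBMCs.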